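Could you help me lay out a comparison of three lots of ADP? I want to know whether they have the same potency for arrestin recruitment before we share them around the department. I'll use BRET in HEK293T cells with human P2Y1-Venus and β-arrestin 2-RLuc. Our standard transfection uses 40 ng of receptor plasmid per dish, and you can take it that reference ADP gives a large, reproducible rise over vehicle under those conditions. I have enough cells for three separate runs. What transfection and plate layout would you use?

Use your standard 40 ng. The receptor amount needs reducing when highly expressed P2Y1 recruits so much arrestin in advance that the baseline is raised and ADP produces no detectable rise. Your conditions give a large, reproducible rise, so you already have what a search through lower amounts would be looking for. Spend the wells on the lots.

1. For each run, prepare one pool of cells with your normal receptor and arrestin amounts. Test all three lots and the reference on that pool, so that transfection differences cannot pass for lot differences. Prepare some cells with tagged arrestin alone for background.

2. Make fresh stocks at the same nominal concentration, allowing for each lot's salt form and water content. Prepare about ten half-log dilutions of each, covering both plateaus of your reference curve.

3. Put every series on the same plate in triplicate, with vehicle wells. Change the positions of the lots between runs.

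4. Keep substrate timing and ligand exposure identical across wells. Use your established read time, or 15 minutes after ADP if you have no fixed one.

5. Divide acceptor emission by donor emission for each well, and subtract the mean vehicle ratio. Check that donor luminescence is even across the plate and that the reference gives its normal rise.

6. Fit a concentration-response curve to each series. Within each run, subtract the reference log EC50 from that of each lot, and compare the upper plateaus too.

7. Average those differences over the three independent runs and calculate confidence intervals. Decide beforehand how large a potency difference your colleagues can tolerate.

Release the lots whose intervals fall within that tolerance, and leave the transfection recipe as it is.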